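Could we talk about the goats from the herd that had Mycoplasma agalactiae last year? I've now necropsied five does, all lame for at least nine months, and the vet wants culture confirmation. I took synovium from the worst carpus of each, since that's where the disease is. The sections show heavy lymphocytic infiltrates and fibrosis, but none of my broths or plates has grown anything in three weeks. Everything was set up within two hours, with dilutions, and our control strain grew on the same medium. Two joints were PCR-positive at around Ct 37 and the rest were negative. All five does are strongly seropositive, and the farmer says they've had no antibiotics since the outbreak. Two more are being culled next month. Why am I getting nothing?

Most likely those joints contain few or no live mycoplasmas. Inflammation and antibodies outlast the organism, and Ct 37 could be residual DNA. Your prompt setup, dilutions and control make a technical failure unlikely.

I'd also test for caprine arthritis encephalitis now. Chronic carpal arthritis with lymphocytic synovitis and fibrosis is classic for it, and the mycoplasma antibodies may only reflect last year's outbreak or vaccination. Run CAE serology on stored sera, followed by PCR or immunohistochemistry on synovium.

For the next two does, sample where M. agalactiae persists. Before culling, collect milk from both halves on two or three occasions, because shedding is intermittent, plus ear canal, nasal and conjunctival swabs. At necropsy, take udder, supramammary lymph nodes and tonsil, along with fluid and synovium from any recently affected joint. Culture as before, screen by PCR, and test broths by PCR before discarding them. Identify any isolate to species, since goat ears often carry other mycoplasmas.

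For herd confirmation, bulk milk or a fresh, untreated mastitis case may be a better bet than either cull. An isolate from milk or ears would establish continuing infection without proving the cause of the lameness. If everything stays negative, report previous exposure with chronic arthritis and active infection unconfirmed.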